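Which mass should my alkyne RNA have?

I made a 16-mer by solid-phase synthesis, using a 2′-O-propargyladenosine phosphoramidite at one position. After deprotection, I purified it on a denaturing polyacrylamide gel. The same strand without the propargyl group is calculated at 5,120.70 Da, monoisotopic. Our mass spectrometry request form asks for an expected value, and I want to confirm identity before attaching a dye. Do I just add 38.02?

Yes, enter 5,158.72 Da.

The case in which that addition misleads is RNA propargylated at N3 of adenosine. Alkylation there lets water attack C2 and open the six-membered ring, and the resulting formamide (+56 Da) goes on to shed its formyl group. Such RNA reads +38 Da when crude but +28 Da after a denaturing gel, although it still clicks. N3-methyl and N3-allyl adducts undergo the same change only in part.

Your phosphoramidite puts the propargyl on the ribose 2′ oxygen. The adenine is not alkylated, so nothing activates it towards water, and this isomer is stable through gel purification.

Desalt the sample, acquire the spectrum and compare the deconvoluted monoisotopic mass with 5,158.72, using the facility's normal tolerance. If they report average masses, recalculate your expected value on that basis. Peaks about 22 or 38 Da above the product are usually sodium or potassium adducts. Once the main peak matches, go ahead with your copper-catalysed dye coupling.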